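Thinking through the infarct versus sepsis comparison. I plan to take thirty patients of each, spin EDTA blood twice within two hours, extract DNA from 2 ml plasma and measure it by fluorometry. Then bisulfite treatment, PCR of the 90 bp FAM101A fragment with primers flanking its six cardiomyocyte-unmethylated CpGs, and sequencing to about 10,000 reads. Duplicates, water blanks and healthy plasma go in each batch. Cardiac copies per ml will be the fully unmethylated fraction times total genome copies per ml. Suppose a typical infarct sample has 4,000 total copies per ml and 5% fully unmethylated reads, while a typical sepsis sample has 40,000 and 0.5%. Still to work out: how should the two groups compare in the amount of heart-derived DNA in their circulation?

Let's follow a fragment out of a dying cardiomyocyte. It circulates briefly on a nucleosome, then lands in EDTA, which restrains nucleases. Its methylation pattern stays put during the wait, and two spins within two hours keep leukocyte contamination low. In sepsis it simply has much more company from other cells, which lowers its share without lowering its concentration.

Next it meets bisulfite, which may well break it. Do enough copies survive? We have 5% of 4,000 and 0.5% of 40,000, both 200 per ml, or 400 per sample. If roughly 10 to 25% remain amplifiable, we keep 40 to 100 molecules, represented by about 500 reads in infarction and 50 in sepsis. That adds modest counting noise, but both are measurable.

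Could a noncardiac neighbour pass for our fragment? It would need to read as unmethylated at all six CpGs. Even with a few percent inappropriate conversion per site, six independent errors are vanishingly rare. Biological background would have to approach 0.5% to explain the sepsis signal, which is unlikely for this marker and should show in our healthy plasma.

We should also ask whether its neighbours amplify equally well. Longer DNA released in sepsis could retain the 90 bp target more often than short cardiac fragments do, lowering our estimate. A bias of roughly twofold would require long DNA to dominate, however, and promptly double-spun plasma is usually mostly nucleosomal, so we expect a smaller effect.

We should therefore find about the same concentration of heart-derived DNA in both groups, around 200 copies per ml. The tenfold lower fraction in sepsis is offset by tenfold more total DNA. That supports cardiomyocyte injury in both, although equal circulating levels need not mean equal total damage, because timing and clearance also matter.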